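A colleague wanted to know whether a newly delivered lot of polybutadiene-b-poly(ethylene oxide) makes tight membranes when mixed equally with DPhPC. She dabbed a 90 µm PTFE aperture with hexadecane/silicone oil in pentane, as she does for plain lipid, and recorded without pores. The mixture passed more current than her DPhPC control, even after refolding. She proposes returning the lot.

Change the oil before rejecting the polymer. These hybrids are reported to leak with silicone oil, which plain DPhPC tolerates, so her control does not clear the pretreatment. Refolding keeps the same oil in place. She should repeat both compositions in a silicone-free chamber, on fresh film treated with 4% v/v hexadecane in pentane. As the evidence is only qualitative, she should compare several independent membranes per composition with each oil. If the extra current appears only where hybrid meets silicone oil, she can keep the lot and use hexadecane alone.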